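A total protein assay is meant to tell you how much cell material to load on a gel. With isolated fat cells, it also counts albumin that survives washing from the isolation buffer, so you load less cellular protein than you think.

Drug disappearance is meant to measure metabolism. But hydrophobic drugs also vanish from enzyme preparations without being metabolised, to an extent that varies inexplicably between preparations. Each measurement collects more than its name admits.

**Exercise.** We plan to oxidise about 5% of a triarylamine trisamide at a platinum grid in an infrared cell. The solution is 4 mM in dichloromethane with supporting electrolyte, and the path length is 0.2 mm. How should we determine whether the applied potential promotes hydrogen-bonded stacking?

**Solution.** The treatment can change the spectrum in two ways, and a readout sensitive to both will overstate either. Free N–H loss is such a readout, with oxidation standing where albumin or non-metabolic loss stood. It could suggest stacking where none is added.

After photo-oxidation, this loss only bounds bonding from above, because a few percent of radicals can alter several times as many molecules, apparently through mixed-valence association. Suspect the same at an electrode, and don't simply subtract 5%.

Record spectra against charge passed, checking whether N–H loss follows the oxidised-species bands expected near 3200 and 1566 cm⁻¹. Conclude that stacking increases only if bands near 3290 and 1655 cm⁻¹ grow beyond an unoxidised control in the same electrolyte, and a structural method concurs.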